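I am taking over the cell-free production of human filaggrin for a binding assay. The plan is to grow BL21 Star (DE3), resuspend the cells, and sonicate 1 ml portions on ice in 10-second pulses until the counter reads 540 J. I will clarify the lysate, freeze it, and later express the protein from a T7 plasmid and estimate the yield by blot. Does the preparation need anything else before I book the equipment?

The figure that matters is 540 J in 1 ml, which is a moderate dose. At about twice that, near 1,070 J/ml, the lysate would be over-sonicated, and even this strain would make more protein after run-off. In that case I would incubate the clarified lysate for an hour at 37°C and spin it again before freezing, without assuming I had regained the full yield.

My dose calls for no such rescue. About 540 J/ml with no run-off gives the best filaggrin yield in BL21 Star. Turning the energy down wouldn't help either, since directly frozen extract is poorer at about 270 J/ml. Run-off does help at moderate energy when sfGFP is made in Rosetta-gami extract, but that is neither my protein nor my strain.

So I only need to carry out the plan consistently. I will measure each portion, reset the counter between tubes, and keep everything cold. I will book the sonicator and centrifuge, clarify as usual, and freeze the extract directly.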